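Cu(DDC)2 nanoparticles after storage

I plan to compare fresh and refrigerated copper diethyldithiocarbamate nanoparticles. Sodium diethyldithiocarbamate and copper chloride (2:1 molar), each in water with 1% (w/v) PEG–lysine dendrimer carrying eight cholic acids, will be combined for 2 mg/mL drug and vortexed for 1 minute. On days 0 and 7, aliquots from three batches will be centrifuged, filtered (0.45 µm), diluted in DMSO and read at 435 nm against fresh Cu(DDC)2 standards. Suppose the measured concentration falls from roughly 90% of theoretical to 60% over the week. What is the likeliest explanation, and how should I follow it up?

The assay measures only drug that survives centrifugation and filtration. The fall from 1.8 to 1.2 mg/mL therefore means that 0.6 mg/mL was either removed or destroyed.

The polymer, at five times the drug's mass, could conceivably add absorbance. However, 2 mg/mL complex is about 5.6 mM and gives an absorbance of roughly 0.7 after hundredfold dilution. The accompanying 0.1 mg/mL polymer would need to contribute about 0.2, then lose it, to explain the change. PEG, lysine and cholic acid have no visible chromophore, and DMSO disperses the micelles, so this is implausible.

Decomposition is also unlikely to consume a third of this stable chelate in a cold week. Physical loss is much easier: the drug is thousands of times above its aqueous solubility, with roughly five molecules per polymer chain, and one minute of mixing can trap a load that crystallises over days.

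The likeliest explanation is particle growth, aggregation or precipitation, followed by removal during clarification. To confirm it, dissolve a thoroughly resuspended, unclarified aliquot in DMSO, and separately extract the pellet, filter and storage tube. Total drug should remain near its initial value, with about 30% of theoretical newly appearing in those extracts. Size the particles before filtration and, if growth is confirmed, try more polymer or freeze-drying with a cryoprotectant.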